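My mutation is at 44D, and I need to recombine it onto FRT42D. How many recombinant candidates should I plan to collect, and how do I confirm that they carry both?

I'd collect about 200 G418-resistant candidate males if you can screen them easily, and at least 100. The two sites are only a few map units apart, with crossing over reduced near the centromere, so plan on roughly 1 to 3% of the FRT chromosomes picking up your mutation. At 2%, 150 candidates give you a 95% chance of at least one, and 200 yield about four.

Cross FRT42D to your mutant, collect virgin females carrying FRT42D over the mutation, and mate them to second chromosome balancer males. Raise the progeny on about 0.3 to 0.5 mg/ml G418 to select for the neo marker in the FRT insertion. Test the dose on FRT and non-FRT flies first, as it varies with the food. Then cross balanced males singly to balancer virgins.

- To confirm the mutation, test for failure to complement an independent allele or a deficiency uncovering it. If the lesion is known, PCR or sequencing of each male after he has mated is quicker and lets you discard most vials early.
- To confirm the FRT, use PCR with both parental stocks as controls, since G418 allows occasional escapers.
- To confirm that it works, cross to hsFLP with FRT42D ubi-GFP, heat shock young larvae for an hour at 37 degrees, and look for disc clones. Bright twin spots without GFP-negative partners suggest a working FRT with a cell-lethal mutation.

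If your allele carries a visible marker such as mini-white, just pick marked G418 survivors in a white background and keep five to ten. For an unmarked allele, you can enrich by starting with an FRT42D chromosome carrying a white-plus insertion a little distal to 44D and choosing resistant males that have lost the eye colour.

Keep two or three independent recombinants. They will generally retain the mutant stock's distal 2R, including any background mutations, so confirm your clone phenotype with a rescue or a second allele.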